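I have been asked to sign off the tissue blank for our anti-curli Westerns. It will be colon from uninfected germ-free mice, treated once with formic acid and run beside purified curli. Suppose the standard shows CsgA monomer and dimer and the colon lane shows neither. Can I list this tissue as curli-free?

A bandless lane arises either when there is no curli or when too little CsgA enters the gel to be seen. The second possibility matters in Salmonella Typhimurium-infected mouse colon, where one acid treatment leaves signal in the well despite a good standard. There I would use three rounds of acid, freezing and lyophilization, blot the wells, and claim only "CsgA not detected."

These mice, however, are germ-free and uninfected. They have no bacteria to make curli, so extra rounds have none to release. I will list the blank as curli-free.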